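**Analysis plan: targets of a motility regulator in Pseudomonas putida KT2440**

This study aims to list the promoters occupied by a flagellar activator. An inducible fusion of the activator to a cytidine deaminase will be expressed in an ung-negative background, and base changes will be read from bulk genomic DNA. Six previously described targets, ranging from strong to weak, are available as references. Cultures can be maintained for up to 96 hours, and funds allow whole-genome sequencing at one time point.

A target list drawn by default from the 96-hour sample could omit real sites and make a working fusion appear inactive. Heritability does not guarantee that edits become more frequent. Their frequency can be greatest near 24 hours and then diminish at all targets, even with sustained induction and small dilutions. Overgrowth by less edited cells is the suspected cause. Because the timing is not established for this regulator, we will determine it before sequencing any genomes.

**Construct and cultures.** A highly active deaminase will be joined by a short linker to the end distant from the DNA-binding domain. Three independent cultures will be induced at an OD600 of approximately 1.0 and diluted fivefold with fresh inducer at 12-hour intervals, giving about 2.3 generations per passage.

**Choice of time point.** Pellets will be archived at 0, 12, 24, 36, 48, 72 and 96 hours. Each reference promoter will be scored by Sanger sequencing at its most edited base. The time with the highest mean score will be selected, after checking that the weak references are also near their maxima. We will not extrapolate from 1 − exp(−kt), which cannot describe a decline. A late fall shared by all references will not by itself count as construct failure. If the series is unavailable, the 24-hour pellets will be used.

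**Variant filtering.** The selected samples will be sequenced to approximately 100-fold coverage. C-to-T and G-to-A calls must occur in all three cultures and be absent from the parent, empty-vector and deaminase-only controls. Sites also seen with unrelated regulators will be flagged as unreliable.

**Target confirmation.** Motif discovery will use windows extending 100 bases to either side of promoter edits. New candidates will undergo binding assays, allowing for up to about half to fail.

**Reporting.** Edit frequencies will be given with their harvest time and will not be presented as affinities. Promoters without edits will be classed as undetermined.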